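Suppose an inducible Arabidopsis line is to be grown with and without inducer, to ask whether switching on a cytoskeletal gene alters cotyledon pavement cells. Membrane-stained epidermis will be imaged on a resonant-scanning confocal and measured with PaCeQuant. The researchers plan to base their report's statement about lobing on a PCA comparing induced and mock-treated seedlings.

Lobes lengthen a boundary and leave gaps inside its convex hull, lowering circularity (4π × area / perimeter²) and solidity (area / convex hull area). Both therefore depend on which outlines enter the sample. PaCeQuant often yields higher values than semi-manual sampling, and its PCA can merge groups that tracing distinguishes.

Overlap thus supports writing "PCA of automated measurements did not separate the treatments." Both "lobing was unaffected" and "the software missed the lobed cells" would overreach. Before claiming no effect, blindly trace all in-focus cells touching each field's diagonal, test each ratio across plants, and require confidence intervals that exclude a meaningful shift.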